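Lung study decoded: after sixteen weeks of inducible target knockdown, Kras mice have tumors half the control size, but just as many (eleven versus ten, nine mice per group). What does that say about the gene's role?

It suggests that the gene supports the growth of Kras-driven tumors, with no detectable effect on how many form. Eleven versus ten is well within the usual variation, although nine mice per group could miss a modest difference.

It doesn't show that the gene is dispensable for initiation. If you induced knockdown after activating Kras, most tumors had probably already been founded, so equal numbers are what you'd expect. Even with earlier induction, residual protein might have been enough to get them started.

I'd take these steps with the material you have:

1. Confirm the size effect using one value per mouse, such as median tumor area, since tumors within a lung aren't independent. Say which measure halved, because half the diameter means about an eighth of the volume, and half the area about a third. Smaller tumors are also more easily missed in sections.

2. Stain for Ki67 or phospho-histone H3, along with cleaved caspase-3. Reduced proliferation is my first bet, followed by increased death. If proliferation is down, phospho-ERK and p21 will help distinguish weaker Kras signaling from an arrest response.

3. Check target protein tumor by tumor. If the largest ones in the knockdown group still express it, they have probably escaped silencing, and you may be underestimating the dependence.

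4. Have the lesions graded blind. Fewer high-grade tumors would suggest a role in progression, particularly if that holds among tumors of similar size.

The interpretation is strongest if the controls received the same inducer and expressed a neutral hairpin. A second hairpin or a rescue in tumor cells would address off-target effects, and if your knockdown is body-wide, those cultures would also test whether the effect is intrinsic to the tumor cells.

For another cohort, induce before Kras activation to test initiation, or in established tumors with serial micro-CT to test therapeutic value. For now, you can write that knockdown reduced tumor size without detectably changing tumor number.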